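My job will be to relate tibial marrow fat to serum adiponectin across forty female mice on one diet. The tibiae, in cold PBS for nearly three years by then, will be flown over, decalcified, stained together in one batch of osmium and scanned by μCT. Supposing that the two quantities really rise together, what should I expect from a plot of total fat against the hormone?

Variation between staining runs would be the usual worry, but there is only one run.

I'm less sure that each specimen will still hold what it held in life. When some containers in a collection have opened, their readings mix original content with later loss, and the error is always downward.

For tibiae, the known weak spot is the proximal cortex, which can give way and release marrow. Years of storage and air travel are suspects, with neither established. If it happens here, I expect some points to sit too low whatever the hormone level, probably weakening the correlation and possibly hiding it. I could wrongly decide that the two are unrelated. Those same bones would have normal distal fat, so distal brightness is useless as a quality check.

I mustn't pick them out from the plot, because some mice are naturally lean. Before seeing hormone values or segmenting, I'll classify every bone from its cross-sections, calling it ruptured only where the wall is split and marrow is missing or escaping. I'll compare the classes proximally and distally, fit the total-fat relationship to intact bones, and display the ruptured ones separately.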